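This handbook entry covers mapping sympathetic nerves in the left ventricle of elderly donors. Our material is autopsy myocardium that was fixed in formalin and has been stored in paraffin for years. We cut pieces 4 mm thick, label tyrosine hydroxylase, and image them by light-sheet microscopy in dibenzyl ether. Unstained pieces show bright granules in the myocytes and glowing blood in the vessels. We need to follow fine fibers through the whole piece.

Quench the pigment with copper sulfate **before adding any antibody**. Quenching after staining is customary for slides, but in cleared blocks it dims the label along with the background. Shake gently at room temperature unless directed otherwise.

1. Deparaffinize and rehydrate. Dehydrate through graded tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate. We use THF because alcohols can leave large pieces opaque.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, in darkness at 4°C. Give two one-hour PBS washes.
3. **Incubate for three hours in the dark in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5.** This dims the lipofuscin and blood that peroxide leaves bright. Do not postpone it, because the suppression lasts through weeks of processing, whereas signal lost to late treatment may not return with washing.
4. Give two one-hour PBS washes and a third overnight. These remove free copper, which probably acts on fluorophores, although that mechanism is unproven.
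5. If pilot staining was weak, retrieve antigens in 10–30% formic acid for three hours and wash. Avoid heated citrate or Tris-EDTA, which can destroy blocks.
6. Permeabilize, block, and label at 37°C, allowing up to four weeks for staining. To reach 1:200 over two weeks, add four 1:800 doses half a week apart. Gradual dosing helps prevent a bright rim around a dark core.
7. Wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether to make the piece transparent.
8. Validate the procedure before committing a series, since other labs report mixed results and the evidence for this order is qualitative. Image matched pieces with and without pretreatment, including no-primary controls, at identical settings. Measure background and background-subtracted fiber signal separately at the surface and center. The granules should fade while the fibers stay bright.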